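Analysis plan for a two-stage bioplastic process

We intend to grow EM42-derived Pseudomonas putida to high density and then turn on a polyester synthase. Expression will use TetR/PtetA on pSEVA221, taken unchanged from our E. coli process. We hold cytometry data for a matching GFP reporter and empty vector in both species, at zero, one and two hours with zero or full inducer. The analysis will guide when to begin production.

Each reading combines autofluorescence with reporter output, including any made without inducer. Bright induced cells therefore cannot demonstrate switching. We will first calculate (induced − empty)/(uninduced − empty) from each host's medians.

In this P. putida lineage we expect about one, because the cassette can be almost fully on even at low copy number. Evidence is limited and labs differ, with some same-name designs inducible, so our exact construct's data will decide. If bright peaks overlap, we will replace or retune the regulator before scheduling production. Only separated peaks will justify optimizing dose and timing.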